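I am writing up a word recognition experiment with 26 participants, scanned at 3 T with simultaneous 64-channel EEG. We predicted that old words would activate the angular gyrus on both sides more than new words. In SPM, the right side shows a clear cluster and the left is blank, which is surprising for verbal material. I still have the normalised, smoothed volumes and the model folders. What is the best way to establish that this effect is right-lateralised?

A quick write-up could credit the right hemisphere with a specialisation when the left was simply never tested. The EEG equipment, most likely its cables, can cast a dark patch on functional images. SPM's default rule discards voxels that fall to 80% of global mean intensity or below in any volume, and a loss in any participant carries into the group analysis. The resulting hole looks just like inactive cortex. Neither a lenient p value nor averages from your current contrasts can fill it.

Begin with coverage, because everything else depends on it. Open the mask image from the group folder and from all 26 individual folders on top of the anatomy. Record what fraction of each angular gyrus is included. Then look through the mean functional images for dim areas that match the holes and the place where the cables ran. If coverage and intensity are both sound, skip the correction.

If you find omitted cortex that still has signal, restore it.

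1. Average each participant's normalised, smoothed volumes to obtain M.
2. Average the 26 M images to obtain G.
3. Make a voxelwise map, C = G / M, for each participant, protecting against division by values near zero.
4. Multiply every one of their smoothed volumes by C.
5. Rerun the individual and group models, and measure coverage again.

This only lifts people to the sample average. If a shared shadow leaves holes, use a lower intensity threshold together with an explicit brain mask.

The procedure has not been widely tested, so check it by regressing each person's old-minus-new estimate on their regional 1 − M / G. An association warns that the artefact still matters, and finding none in a sample this size does not rule that out.

Finally, compare temporal signal-to-noise between the sides, since rescaling cannot improve it. Then test left against right directly, using homologous regions with equal coverage. If the left signal is unusable, report that region as not assessable and drop the lateralisation claim.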